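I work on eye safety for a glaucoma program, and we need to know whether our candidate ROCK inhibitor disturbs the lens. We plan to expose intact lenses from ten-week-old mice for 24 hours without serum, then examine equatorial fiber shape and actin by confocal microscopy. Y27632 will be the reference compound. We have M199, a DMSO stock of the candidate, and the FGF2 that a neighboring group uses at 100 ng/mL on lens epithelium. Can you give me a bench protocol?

Build the assay around 1 ng/mL FGF2. Your neighbors' concentration drives differentiation, whereas you need maintenance. As little as 5–25 ng/mL suppresses basal protrusions further and compacts the tips, which could hide an effect and make your candidate seem harmless.

1. Supplement M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B.
2. Prepare FGF2 at 1 µg/mL in PBS with 0.1% BSA. Add 10 µL per 10 mL of medium for all groups.
3. Dissect lenses without nicking the capsule, and fix several immediately as references.
4. Begin with vehicle alone, keeping DMSO at or below 0.2%. Incubate for 24 hours at 37°C in 5% CO₂.
5. Transfer lenses to 10% neutral buffered formalin for between three hours and overnight. Label with phalloidin and Hoechst in PBS containing 1% Triton X-100, overnight at room temperature.
6. Register cultured and reference images at the equatorial fulcrum. Expect smooth hexagonal bases in the youngest fibers and lamellipodia farther posteriorly. Spiky hexagons with stress fibers point to insufficient active FGF2. Squeezed tips and absent lamellipodia point to an excess. If either appears, run 0, 0.5, 1 and 5 ng/mL and select the nearest match.
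7. In that medium, titrate the candidate to locate its toxic concentration. Record it for your safety assessment, and study subtler shape changes below it. Start Y27632 at 50 µM, as 100 µM gives abnormal fibers.
8. Process candidate, Y27632 and solvent-matched groups together as above. In optical sections, look for shortened fibers and nuclei shifted apically, which signal actomyosin inhibition.

Support for these concentrations is limited and mostly visual, so repeat step 6 with each FGF2 lot. Even the recommended dose may reduce normal lamellipodia. Longer exposures or another species would need their own validation.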